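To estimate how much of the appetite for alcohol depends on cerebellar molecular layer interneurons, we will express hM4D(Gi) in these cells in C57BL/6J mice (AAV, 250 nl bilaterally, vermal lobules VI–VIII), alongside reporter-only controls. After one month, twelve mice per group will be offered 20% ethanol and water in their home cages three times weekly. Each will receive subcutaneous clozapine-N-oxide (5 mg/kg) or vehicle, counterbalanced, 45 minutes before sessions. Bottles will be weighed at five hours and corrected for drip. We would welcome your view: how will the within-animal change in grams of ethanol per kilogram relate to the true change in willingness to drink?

A 25 g mouse drinking roughly 5 g/kg in five hours takes 125 mg of ethanol, or about 0.8 ml of a 20% solution. Because the manipulation is cerebellar, the first question is whether clumsiness could limit that intake. At roughly 1 to 1.5 µl per lick and eight licks per second, it requires under two minutes of licking in a 300-minute session. Even halving licking efficiency would leave ample time. The animals would need to be markedly ataxic or reluctant to move, which is unlikely after a small injection into lobules VI–VIII, since gait and posture depend more on other regions.

The second question is whether inhibition lasts long enough. Clozapine-N-oxide leaves mouse plasma largely within an hour or two, whereas weighing occurs almost six hours after injection. However, chemogenetic effects at 5 mg/kg commonly persist for several hours, helped by conversion to clozapine, and intermittent-access drinking tends to be heavy early on. Erasing the effect would require substantial late compensatory drinking. Modest dilution is more plausible: a 40% reduction covering three quarters of normal intake would appear as 30%.

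Clozapine could also reduce drinking independently of the receptor. That contribution should be small at this dose, and the reporter-only mice measure it directly under the same conditions.

The within-animal change should therefore track the true change in willingness to drink in both direction and approximate size, with perhaps slight underestimation of the peak effect. The appropriate estimate is the drug-minus-vehicle difference in hM4D(Gi) mice, less the same difference in controls. A 30% fall would be roughly 1.5 g/kg, or 0.24 g of fluid, which is measurable after drip correction. Preserved water intake would further support a motivational reading. The result describes the contribution of the transduced interneurons under partial inhibition.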